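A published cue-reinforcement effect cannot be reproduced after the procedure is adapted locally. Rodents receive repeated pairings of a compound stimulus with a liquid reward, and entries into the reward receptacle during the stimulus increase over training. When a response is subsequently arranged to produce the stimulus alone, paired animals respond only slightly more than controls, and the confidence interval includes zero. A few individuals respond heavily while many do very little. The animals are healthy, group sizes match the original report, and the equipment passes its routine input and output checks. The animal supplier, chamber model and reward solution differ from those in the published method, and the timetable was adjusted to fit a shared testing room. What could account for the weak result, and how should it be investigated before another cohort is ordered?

My best bet is that the cue predicts reward but has gained little value for most of these animals. Receptacle entries cannot separate the two. In rats, sign-trackers work harder for cues than goal-trackers, and their proportions vary between suppliers, which could explain your few heavy responders.

Next, suspect a less valued reward or a timetable that shortened intertrial intervals, delayed testing or put sessions after feeding. Restoring the published conditions addresses both. Finally, the new chamber may have a fainter cue or stiffer lever, which electrical checks would miss.

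Start with the existing records. Compare cue minus pre-cue entries between groups, since entries can rise without cue learning, and check that rewards were consumed. Poor discrimination points to reward or timing, whereas good discrimination points to cue value or the test. Plot test responses in five-minute bins, because totals can hide an early effect, and watch a session to confirm that responses immediately produce the whole compound.

Then retrain the same animals for a week with the published reward, feeding and spacing, and retest the next day with a brief cue following every active response. If the reward is ethanol, run about four daily tests, since the first can miss a preference that appears later. This delay may not hold in every setup, and food cues commonly work in one session, so check the pattern across days. If retesting fails, ask the authors about unreported details and pilot their supplier. If your interval also includes the published effect, the result may simply be imprecise, so power the next cohort for a smaller effect using your own variance.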